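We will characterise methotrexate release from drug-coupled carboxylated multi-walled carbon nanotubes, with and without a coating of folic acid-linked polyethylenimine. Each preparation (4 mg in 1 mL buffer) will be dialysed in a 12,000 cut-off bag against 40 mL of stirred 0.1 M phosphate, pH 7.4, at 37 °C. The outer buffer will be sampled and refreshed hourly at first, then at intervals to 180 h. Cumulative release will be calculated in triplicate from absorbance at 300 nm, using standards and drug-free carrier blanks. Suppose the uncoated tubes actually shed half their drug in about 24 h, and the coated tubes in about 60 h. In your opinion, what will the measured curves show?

The curves should show the uncoated tubes reaching half release near 24 h and the coated tubes near 60 h.

Dialysis can distort such a comparison if crossing the membrane is as slow as leaving the carrier. Here methotrexate, at 454 Da, is far below the 12,000 cut-off, and a 1 mL bag in stirred buffer should clear free drug with a half-time of roughly an hour or two. That delay is shared by both preparations and is small beside their 36 h separation. The fortyfold outer volume, regular refreshing and good solubility of methotrexate at pH 7.4 maintain the outward gradient, while the carrier blanks account for absorbance from any folate-containing material that escapes.

The measured curves should therefore follow the true release closely. After a brief initial lag, both will rise and gradually flatten, crossing 50% within a few hours of 24 h and 60 h, so the coating will appear to slow release about 2.5-fold. If release is roughly first order, they will reach about 99% and 88% by 180 h.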